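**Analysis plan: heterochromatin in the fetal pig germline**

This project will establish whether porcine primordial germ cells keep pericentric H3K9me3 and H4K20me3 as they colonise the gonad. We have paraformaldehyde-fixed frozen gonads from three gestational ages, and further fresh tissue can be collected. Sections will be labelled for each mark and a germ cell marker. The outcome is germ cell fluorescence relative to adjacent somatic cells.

Before scoring anything, we will post-fix thawed, PBS-washed sections for 30 minutes at 37 °C in 4% paraformaldehyde and compare them with adjacent sections given ten minutes at room temperature. Both sets will then be rinsed, blocked and stained together, without heat retrieval.

This comes first because routine fixation can make mouse germ cells at E11.5 appear to lack marks they retain. Their somatic neighbours stain well regardless, so normalising to soma would carry the error straight into our outcome. Additional fixation protects the signal, whereas retrieval alone may leave a false negative. We do not know whether pig tissue shares this behaviour, and will compare preparations at each age before selecting one.

Differences will be verified in drying-down spreads, made by slowly drying freshly dissociated cells on slides bearing 1% paraformaldehyde and 0.15% Triton X-100 at pH 9.2. We will measure whole-nucleus and DAPI-dense-region mean intensities under matched imaging conditions. Signal recovered by post-fixation will count as retained, and loss will require absence in both post-fixed sections and spreads.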